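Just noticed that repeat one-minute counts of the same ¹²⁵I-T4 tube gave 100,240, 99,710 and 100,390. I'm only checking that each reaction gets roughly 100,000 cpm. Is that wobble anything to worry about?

No, that's normal counting noise. Radioactive decay is random, and the expected standard deviation is the square root of the number of counts, which is about 316 for 100,000, or 0.3%. Your three readings average 100,113 with a standard deviation of about 360, right in line with that.

About 95% of repeat counts should fall within roughly 630 of the mean, and your pipetting will probably vary more than that. You have the 100,000 cpm you wanted, so go ahead with the reactions.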